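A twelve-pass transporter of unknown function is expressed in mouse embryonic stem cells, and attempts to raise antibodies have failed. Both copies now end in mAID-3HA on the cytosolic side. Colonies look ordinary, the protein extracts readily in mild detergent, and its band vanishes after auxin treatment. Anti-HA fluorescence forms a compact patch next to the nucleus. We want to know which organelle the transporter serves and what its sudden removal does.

Start with how the picture forms. A secretory-pathway transporter enters the ER and often crosses the Golgi before reaching its workplace. At steady state, the amount in each compartment equals the entry rate multiplied by the mean stay. If the roughly 11 kDa cassette prolongs an early stay, that stop can become the brightest.

Growth, however, requires only that enough protein arrives. Extraction and auxin sensitivity need not depend on arrival at all. None of these observations validates the patch.

It follows that the tag must be varied. Make an otherwise identical knock-in bearing only 3HA, and co-stain both untreated lines with compartment markers. After subtracting background, calculate for each cell:

Compartment fraction = signal inside the marker mask / whole-cell signal.

A difference exceeding clonal scatter implicates the cassette. Take the location provisionally from 3HA, and verify it by tagging elsewhere. The frequency of this effect in mammalian cells is unknown.

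After comparing, use the degron line for removal, backed by degron-free rescue, independent knockdown, and untreated fusion and auxin-treated parental controls.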